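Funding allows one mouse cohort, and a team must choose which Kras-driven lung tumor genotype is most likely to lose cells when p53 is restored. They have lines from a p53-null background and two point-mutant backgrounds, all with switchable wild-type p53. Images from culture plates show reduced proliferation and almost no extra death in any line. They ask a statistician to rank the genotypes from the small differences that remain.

Start from what each well measures. With dead fraction F = dead / (live + dead), killing for genotype g in culture format c is:

K(g, c) = F(restored, g, c) − F(vehicle, g, c).

The proposed ranking assumes that K(g, plastic) tracks killing in tumors. Yet these cells can respond with arrest alone as monolayers, while apoptosis accompanies arrest in 3D matrix and in mice. If plastic pushes every K toward zero, the ranking mostly orders noise. Extra replicates cannot recover an absent response.

The quantity to estimate is therefore K(g, gel). Embed several independent lines per genotype in 3:2 Matrigel and medium, grow for 48 hours, and apply inducer or vehicle for 72. Count live and dead cells throughout intact gels. Shortlist genotypes where K is positive and cleaved caspase-3 also rises, with death outside colony cores.

Laboratories disagree on how widely this format dependence holds, so remeasure K(g, plastic) concurrently to check it. Treat the order as provisional, since agreement with tumors is qualitative and mainly high-grade tumors respond.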